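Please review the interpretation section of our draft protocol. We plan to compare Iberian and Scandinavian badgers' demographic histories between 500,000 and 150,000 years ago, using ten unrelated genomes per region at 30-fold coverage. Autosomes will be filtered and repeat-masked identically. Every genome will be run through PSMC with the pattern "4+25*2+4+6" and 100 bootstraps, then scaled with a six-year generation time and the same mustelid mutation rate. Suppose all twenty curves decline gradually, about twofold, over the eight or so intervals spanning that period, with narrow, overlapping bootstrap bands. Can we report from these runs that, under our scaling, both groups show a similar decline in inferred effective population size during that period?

We can start by placing the window. At six years per generation, it runs from about 25,000 to 83,000 generations ago, where a diploid genome with an effective size in the tens of thousands holds plenty of coalescent information. PSMC is least reliable at its recent and ancient extremes. This interval pattern can produce spurious peaks around the merged first intervals, but a gradual decline over eight or so intervals in twenty genomes does not resemble that artefact.

Next we ask whether processing could have made the groups look alike. Unequal coverage or masking can change heterozygosity and shift curves, but both groups have 30-fold coverage and identical filters. Recent drift or inbreeding may be greater in Scandinavia, but that mainly affects the youngest intervals, and a serious distortion of older ones should separate the curves. An incorrect mutation rate or generation time would move both sets together, changing dates or absolute sizes while preserving the twofold ratio. Our statement is already conditional on that scaling.

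Then we consider what the agreement means. Iberian and Scandinavian badgers may well have shared an ancestral population during this window, so the curves could be tracing the same history twice. Changes in population structure can also alter coalescence rates without a fall in animal numbers, and linked selection can affect both groups alike. These would matter if we claimed independent responses to climate or a halving of census size. We claim only a similar decline in inferred effective size, which holds under each of these explanations. Nor are we treating overlapping bands as proof of identical histories: the bands are narrow, and the direction and magnitude recur in every genome.

We run little risk of overstating these results, and can report the sentence as written without further runs.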